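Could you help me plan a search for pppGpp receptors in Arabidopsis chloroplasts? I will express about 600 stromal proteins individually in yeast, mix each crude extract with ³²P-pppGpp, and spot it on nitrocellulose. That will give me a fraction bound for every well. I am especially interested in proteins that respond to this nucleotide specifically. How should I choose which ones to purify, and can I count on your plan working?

Assay every extract twice at about 0.2 nM probe, once without competitor and once with 100 µM unlabeled GTP. A real target can narrowly miss a plain screen yet rank near the top with GTP, so competing only your initial hits could lose it.

Within each plate and condition, calculate Z = (fraction bound − plate mean)/plate standard deviation. Pursue anything above 2.5 in either pass, since many hits disappear with GTP. Confirm them with binding curves on purified protein.

You cannot count on a gain. It is known for one target, PurR, in E. coli lysates, and could reflect lower background or variation between runs.

Because yeast is a different host, first dilute a known selective binder in empty-vector extract so its signals span the cutoff. Assay it beside a typical plate in three paired runs, with and without GTP, scoring against library wells only. Include a GTPase to confirm competition. If GTP lifts borderline dilutions beyond the scatter between runs, do both passes. Otherwise, screen without competitor and retest near-cutoff wells both ways.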